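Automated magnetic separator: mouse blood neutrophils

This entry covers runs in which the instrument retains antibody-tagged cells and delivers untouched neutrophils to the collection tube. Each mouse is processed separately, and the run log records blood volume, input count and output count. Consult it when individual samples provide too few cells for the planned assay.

1. Measure CD41 on Ly6G-positive cells. Neutrophils carrying platelets are probably retained with the tagged cells, and extra washes remove only unbound platelets.
2. If aggregates are frequent, deplete the donor's platelets before bleeding, unless you need those platelets or their native complexes. This is the step that reduces the loss. With ethics approval, administer anti-GPIbα intravenously at about 2 µg/g, several hours to a day ahead.
3. Include isotype-treated donors initially. Output may rise two- to threefold, but this is poorly established and may vary with kit and anticoagulant.
4. Handle animals gently, because they bleed readily. Monitor human FcγRIIA transgenics for shock or thrombosis.
5. Require a platelet reduction above 90%, measured with CD41 because GPIbα may be masked.
6. Bleed terminally into anticoagulant and log output neutrophils divided by input neutrophils. This separates better recovery from higher blood counts.
7. Compare purity, viability, residual aggregates, CD62L, CD11b and assay performance, because extra cells are useful only if they are healthy and unactivated.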